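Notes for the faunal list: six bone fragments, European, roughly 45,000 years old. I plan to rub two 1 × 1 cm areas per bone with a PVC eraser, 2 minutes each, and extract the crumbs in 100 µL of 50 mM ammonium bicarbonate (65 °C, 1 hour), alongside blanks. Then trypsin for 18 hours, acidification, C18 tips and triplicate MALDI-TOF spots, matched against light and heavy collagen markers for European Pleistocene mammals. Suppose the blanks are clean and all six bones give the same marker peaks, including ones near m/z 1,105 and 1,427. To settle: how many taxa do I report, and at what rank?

A collagen fingerprint records the masses of peptides that survive, dissolve and ionise. Two bones can therefore match because they belong to the same taxon, or because the peptides that distinguish them went undetected. Clean blanks argue against laboratory contamination but cannot separate these explanations.

The peak near m/z 1,105 is widespread among mammals, and that near 1,427 is shared by cattle, bison, deer, reindeer, caprines and horses. A mixture of bison, red deer and horse fragments would show both peaks in every spectrum. The identification thus rests on the other shared peaks, which are not specified.

Incomplete recovery is a realistic risk here. An eraser removes very little material from an old, exposed surface, and the large peptides around m/z 2,800 to 3,100 are often the first to disappear from weak spectra. Losing only a few markers can merge several taxa, and searching for heavy markers does not ensure their recovery. Even complete fingerprints have limits, since the standard markers do not separate aurochs from bison.

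The remaining peaks should be read bone by bone. A combination near 1,208, 2,853 and 3,033 would support Bos/Bison, whereas 1,166 with 3,093 would point to reindeer, and 2,145 with 2,999 to horse. A missing peak should not be used to exclude an animal.

On the two named peaks, the entry should be six indeterminate mammal fragments, compatible with Bovidae, Cervidae or Equidae, representing at least one taxon and possibly several. If all six also share a diagnostic combination, report one taxon at the rank it supports, usually a genus or group of genera such as Bos/Bison. Otherwise, retain the broad assignment and, if permitted, acid-demineralise a chip of roughly 10 to 20 mg from each bone to recover the missing markers.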